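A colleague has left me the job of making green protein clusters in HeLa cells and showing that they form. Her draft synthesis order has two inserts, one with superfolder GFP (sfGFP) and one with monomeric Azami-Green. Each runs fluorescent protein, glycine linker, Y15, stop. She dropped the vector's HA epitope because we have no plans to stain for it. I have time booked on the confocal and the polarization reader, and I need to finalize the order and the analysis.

That HA may have mattered. Without it, both proteins end directly on Y15, a position where the tag can assemble weakly. My main change is to order each as start, Y15, short glycine linker, protein, stop. I will also order protein, linker, Y15, HA, stop, which for sfGFP should work about as well.

I will keep her versions for comparison at matched expression. The mechanism is unknown and the evidence covers just one cargo and one tail, so I cannot assume that Azami-Green behaves alike or that another epitope would do. Nor will I trim the tag, since thirteen residues need high expression to give puncta and eleven are too few.

Each cargo also needs an untagged control and a control with a strand-breaking proline at the tag's center. After transfection, I will work in this order.

1. I will record parallel and perpendicular emission and remove the untransfected-cell background from each.
2. I will obtain anisotropy from r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G is the detector correction. Assembled sfGFP should lose roughly half its anisotropy through energy transfer between neighbors.
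3. I will image the same constructs. I expect mainly nuclear puncta from sfGFP, whose weak dimerization probably cross-links fibrils. Monomeric Azami-Green may look uniform even when it assembles.
4. For any uniform sample, I will take low r as a sign of clusters below the resolution limit. If r matches the controls, I will suspect failed assembly and check position and expression.
5. I will pellet lysates, expecting much of the assembled sfGFP to come down and the controls to remain largely soluble.

If she wants prominent granules, I will add tagged tetrameric Azami-Green as a scaffold. If she wants the sfGFP granules in the cytosol, that insert needs a nuclear export signal.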